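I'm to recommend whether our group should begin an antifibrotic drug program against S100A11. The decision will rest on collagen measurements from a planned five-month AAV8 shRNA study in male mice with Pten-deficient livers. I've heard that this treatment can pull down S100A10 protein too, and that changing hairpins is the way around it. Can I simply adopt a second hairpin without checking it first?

No, I can't. The effect itself is real: in these livers, S100A10 protein is partly gone within a month and is still down at five, while its mRNA looks normal. A three-day culture doesn't show it either. But a new hairpin is only a sensible first attempt. If the original acts off target, a different sequence may solve the problem. If the liver slowly sheds S100A10 in response to losing S100A11, I'd expect any effective hairpin to do the same. Either could be true.

This bears directly on the drug decision. Silencing S100A10 reduces diet-induced fibrosis, so part of any collagen benefit might come from a protein our compound wouldn't touch. It could also belong wholly to S100A11. S100A10 silencing raises tumor number in fatty liver as well, which gives me reason to record tumor counts and volumes separately.

First, I need livers from the original hairpin, the new one and a control shRNA, with seven or eight per group at one month. I'll measure both transcripts, load 10 µg of protein per lane on a 15% gel, and use antibodies that don't confuse the two proteins. I'll repeat this at five months, since silencing can slip to around half by ten weeks.

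The new hairpin passes only if it lowers S100A11 as much as the original and leaves S100A10 alone. A weaker hairpin that spares S100A10 wouldn't settle anything.

If both deplete S100A10, I'll restore it during S100A11 knockdown and see how much fibrosis benefit survives. I'll also silence S100A10 alone. I can't borrow that answer from elsewhere, given that labs disagree even about whether it makes livers more or less fatty.

I'll request the one-month pilot now, and back the program on this evidence only if the collagen benefit holds with S100A10 at control levels.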